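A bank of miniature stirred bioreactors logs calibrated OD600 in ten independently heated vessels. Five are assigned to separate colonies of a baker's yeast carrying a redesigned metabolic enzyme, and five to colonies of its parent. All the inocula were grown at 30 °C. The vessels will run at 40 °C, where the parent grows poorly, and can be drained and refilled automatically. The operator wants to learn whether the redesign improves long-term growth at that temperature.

Consider what produces the signal. Each starting cell contains an amount M of enzymes and lipids made at 30 °C. Division halves it, leaving roughly M/2^n after n doublings. If this inheritance supports growth, both strains will initially behave alike. That mechanism is untested, but a benefit can indeed remain undetectable for a day or two.

A batch supplies n = log2(final OD / starting OD) doublings. An eightfold rise therefore leaves an eighth of the inheritance, and most of the curve was logged with more. Denser sampling cannot change this, and waiting at saturation barely increases n. Dilution does, since three such batches would leave 1/512.

It follows that every vessel should be reset to OD600 0.1 each 24 hours while staying hot. Retain 0.1 × working volume / measured OD600, and refill with fresh medium.

The arithmetic cannot predict when inheritance stops mattering, so program seven cycles, plot the 24-hour densities, and add cycles if they still drift. Readings from one vessel are correlated, so decide beforehand to average its last three stable cycles, then compare strains with a two-sided Welch's t-test.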